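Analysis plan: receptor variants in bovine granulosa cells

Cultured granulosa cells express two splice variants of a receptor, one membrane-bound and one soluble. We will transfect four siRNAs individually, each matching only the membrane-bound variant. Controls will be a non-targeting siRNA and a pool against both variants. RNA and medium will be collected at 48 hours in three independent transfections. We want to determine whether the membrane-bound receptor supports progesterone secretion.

We will not assume that the soluble transcript stays at 100%. Isoforms without the target sequence often rise with some siRNAs and fall with others, generally by less than the target changes. Evidence is limited and gives no numerical range for these cells, so each direction and size will be measured.

Every sample will receive qPCR for both variants and a shared region. A second, independent control transfection will estimate noise. We will calculate control-relative levels as 2^(−ΔΔCt) and tabulate T (membrane-bound), S (soluble) and T/S separately for each siRNA, because averaging could cancel opposite shifts.

A recurring change in S beyond control variation will count as real. The shared region should approximate fT + (1 − f)S, where f is the membrane-bound variant's baseline fraction of the gene's transcripts.

An siRNA will qualify if T is clearly below both 1 and S. Roughly equal decreases will be classified as whole-gene knockdown.

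Progesterone will be compared with T, S and T/S. Attribution will be strongest if the response persists whether S rises or falls and differs from a follow-up knockdown of the soluble variant.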